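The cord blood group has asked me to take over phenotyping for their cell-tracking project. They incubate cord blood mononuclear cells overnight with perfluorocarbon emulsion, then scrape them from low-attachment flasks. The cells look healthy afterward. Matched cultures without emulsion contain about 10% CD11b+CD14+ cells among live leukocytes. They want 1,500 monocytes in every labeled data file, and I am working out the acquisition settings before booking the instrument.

I should budget for just one twentieth of the unlabeled frequency: 1,500 / (0.10 × 0.05) means 300,000 live events. The obvious 15,000 could fall far short, because overnight labeling can shrink the measured monocyte share of PBMC roughly tenfold while viability holds, even with careful harvesting.

Support for that figure is limited, and cord blood needs its own pilot. I will split several donations into labeled and unlabeled cultures, then reset my factor slightly beneath the worst frequency ratio. I will also compare absolute monocyte numbers, since healthy cells do not prove good recovery.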